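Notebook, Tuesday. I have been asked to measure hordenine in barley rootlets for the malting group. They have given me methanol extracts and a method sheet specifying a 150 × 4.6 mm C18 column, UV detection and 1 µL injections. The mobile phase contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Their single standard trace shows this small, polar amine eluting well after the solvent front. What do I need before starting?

Most people would inject the extracts directly, reasoning that one microlitre cannot matter. But my retention relies on a scarce chaotropic counterion, so even that little methanol could give misshapen peaks that change between runs.

I will make the eluent with 20 mM salt and exchange the extracts into mobile phase if recovery allows. Should neither change be possible, I will drop to 0.5 µL. These amounts rest on limited experience with nicotine, so for hordenine I will superimpose six runs of the richest extract and inspect shoulders, widths and tailing.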